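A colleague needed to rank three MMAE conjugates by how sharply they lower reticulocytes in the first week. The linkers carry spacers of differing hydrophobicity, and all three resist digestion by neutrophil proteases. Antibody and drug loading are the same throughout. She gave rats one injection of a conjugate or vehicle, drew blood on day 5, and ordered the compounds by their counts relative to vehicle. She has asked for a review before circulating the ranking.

Rejecting this ranking because the experiment was short would be a mistake. One injection can mislead when similarly hydrophobic linkers differ in their susceptibility to neutrophil proteases. That injury seems to build slowly, and testing for it calls for four weekly doses with readings on days 22 to 29. Here, every linker resists those enzymes. The compounds differ in hydrophobicity, which appears to drive the acute loss she wants to measure, so day 5 is appropriate. She should circulate it as a ranking of acute toxicity, showing the variation among animals.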